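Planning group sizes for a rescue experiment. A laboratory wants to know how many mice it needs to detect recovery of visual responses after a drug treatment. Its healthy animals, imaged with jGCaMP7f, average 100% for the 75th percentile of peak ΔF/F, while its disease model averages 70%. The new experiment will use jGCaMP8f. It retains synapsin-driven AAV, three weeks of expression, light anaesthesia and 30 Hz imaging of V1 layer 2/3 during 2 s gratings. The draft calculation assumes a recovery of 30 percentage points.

Rescale the expected amplitudes before calculating power. Under these conditions, jGCaMP8f gives about 0.4 times the peak of jGCaMP7f. Healthy mice should score near 40%, and, if the deficit stays proportional, affected mice near 28%. Full recovery is then about 12 points, and even a cured animal would fall far short of the old healthy value.

The larger single-spike response of jGCaMP8f suggests the opposite, but its brief peaks fall between frames and it probably accumulates less signal during spike trains. The corresponding factors are about 0.85 for jGCaMP8m and 1.9 for jGCaMP8s.

These factors rest on few animals and say nothing about variation between mice. Pilot healthy and affected jGCaMP8f animals, with unchanged analysis, to check the difference d and estimate the between-animal standard deviation s. For 80% power at a two-sided 5% level, allow roughly 16(s/d)² mice per group. Combining the pilot's s with the old 30-point difference would understate that number about sixfold. Define successful rescue against healthy jGCaMP8f controls.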